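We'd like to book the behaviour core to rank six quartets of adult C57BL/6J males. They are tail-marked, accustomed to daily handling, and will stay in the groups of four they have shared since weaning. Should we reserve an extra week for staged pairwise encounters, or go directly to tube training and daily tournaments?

Handling stress would be the usual concern, but your mice are already used to being picked up. What matters for the booking is whether brief contests are being asked to create an order or merely report it. Singly housed strangers meeting only in the tube can fail to settle within a week, probably because they lack territorial experience of one another, though labs disagree and each should check its own groups. Your males have had their whole shared upbringing to work out relationships, and cagemates can form stable hierarchies without staged encounters.

Go directly to training and tournaments. Book at least seven days, with two round robins daily, and apply our routine check that stability exceeds chance and ranks hold for four round robins.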